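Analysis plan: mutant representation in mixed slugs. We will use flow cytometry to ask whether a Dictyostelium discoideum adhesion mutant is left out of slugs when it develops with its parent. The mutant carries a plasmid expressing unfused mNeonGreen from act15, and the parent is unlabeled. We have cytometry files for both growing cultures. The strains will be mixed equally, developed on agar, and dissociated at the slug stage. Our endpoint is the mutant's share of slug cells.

The natural first move is to draw a green gate on growing cultures and count the slug cells inside it. However, mNeonGreen with its own C-terminus free, as in the unfused protein, can lose most of its fluorescence by the slug stage. Dim mutants would be counted as parents, creating apparent exclusion. We will therefore proceed as follows.

1. We will relabel the mutant with Achilles, which stays bright in slugs and works with 488 nm excitation and a GFP emission filter. In a fusion, we could try mNeonGreen, then a linker, then the partner, but this marker must stand alone.
2. We will use coaA for more uniform slug expression. Changing the promoter would not by itself rescue mNeonGreen.
3. We will prepare parental cells expressing each fluorophore from the same vector and promoter, and develop them unmixed. We will inspect whole slugs, because a few surviving bright cells would look plausible in a mixture.
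4. At fixed microscope settings, we will measure background-subtracted intensity in growing cells and in the anterior and posterior of about ten slugs per construct, noting any fluorescent aggregates.
5. We will calculate retention as median slug intensity divided by median growing-cell intensity. A value far below that of Achilles will implicate the fluorophore.
6. We will set cytometry gates using dissociated slugs of the unlabeled parent and of each Achilles line alone, confirming that labeled cells remain distinguishable.
7. We will then compare the labeled fraction in mixed slugs with the starting fraction, using labeled parent mixed with unlabeled parent as the reference.

The evidence for this fading is narrow, other laboratories report mixed results, and degradation is only the suspected cause. Steps 3 to 5 will establish whether it occurs in our strain.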